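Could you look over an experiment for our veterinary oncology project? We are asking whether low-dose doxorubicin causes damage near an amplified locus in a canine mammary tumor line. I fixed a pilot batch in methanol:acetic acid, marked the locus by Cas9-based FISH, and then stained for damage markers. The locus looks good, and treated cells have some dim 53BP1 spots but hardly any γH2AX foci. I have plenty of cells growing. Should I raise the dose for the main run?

The telling detail is that your cells met acetic acid before they met the γH2AX antibody. This extracts histones and can erase a mild response, while leaving traces of 53BP1. Keep your dose and reverse the order, because finished immunostaining tolerates the same fixative without crosslinking.

1. Fix fresh cultures in prechilled absolute methanol (−20°C, 5 minutes), wash in PBS and block in 1% BSA.
2. Complete the primary (4°C, overnight) and fluorescent secondary (room temperature, one hour).
3. Refix in freshly mixed, cold 1:1 methanol:acetic acid (−20°C, 20 minutes), and wash three times in PBS.
4. Continue with nickase, helicase and probe at 37°C.

Leave out formaldehyde, since it is likely to impede Cas9. Focus numbers should hold, but contrast and measured overlap may suffer, so threshold on fully processed cells and process every group identically.

Experience varies between laboratories, and dog cells need their own check. Over several doses, run methanol alone beside both orders. Look for matching counts between methanol alone and the new order, also after FISH, and for H2B that tracks the DNA stain.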